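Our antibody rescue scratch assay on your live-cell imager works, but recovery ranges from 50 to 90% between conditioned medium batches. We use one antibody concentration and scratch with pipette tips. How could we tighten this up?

The likeliest cause is that your batches contain different amounts of the target, so a fixed antibody dose neutralizes some more completely than others. Pipette scratches add noise on top of that. To separate the two, run saved aliquots of your best and worst batches on one plate, with four to six wells per condition. A persistent difference points to the medium, while wide scatter among replicates points to wounding. If they now agree, look at day-to-day variation in the cells.

Measure the target in each batch by ELISA and titrate the antibody in twofold steps on either side of your current dose, preincubating for 30 to 60 minutes at 37°C. Run each dose in control medium too. If the cells need some of the target to migrate, a dose suited to the strongest batch may remove too much from the others. This depends on the target, so check whether rescue falls at high doses while the control slows. If so, use the lowest dose that gives nearly full rescue of each batch without slowing the control. If full blockade leaves the control unaffected, choose a dose on the plateau for the strongest batch. If a batch plateaus at 50% across the titration, other inhibitors or depleted nutrients are probably contributing, so try mixing all batches equally with fresh medium.

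For production, fix the cell density, passage range, volume and collection time. Ideally, pool enough medium for the whole study and freeze single-use aliquots at -80°C, keeping a few independent batches to confirm the biology.

A 96-pin wound maker gives the most consistent scratches at scale. Silicone inserts are a good alternative for smaller experiments or delicate coatings, although they cause little injury. If you stay with tips, use a guide and a fresh tip on a just-confluent monolayer, wash twice, and exclude wounds more than about 20% from the median starting width.

On the imager, let condensation clear before the first scan, image every two hours, and use one analysis setting throughout. Compare closure rates over the linear phase, before the controls close. Include control medium and each batch, both with isotype, on every plate, and calculate recovery as the fraction of that deficit restored. Report the raw rates too, because weakly inhibitory batches give a small denominator and unstable percentages.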